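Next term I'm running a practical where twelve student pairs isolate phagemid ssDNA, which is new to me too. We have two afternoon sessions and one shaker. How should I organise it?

Grow the phage yourself beforehand, and have students purify in session one and analyse in session two. That keeps the overnight step off the timetable and needs only one flask.

Use pBluescript II in XL1-Blue, from a plate with ampicillin and tetracycline. Grow 100 mL in 2xYT with ampicillin at 37 °C to OD600 0.5, add M13KO7 at about 10 phage per cell, then kanamycin to 50 µg/mL an hour later. Shake overnight and spin twice to remove cells. The supernatant keeps for a week or more at 4 °C.

In session one, give each pair two 1.2 mL aliquots. They add 300 µL of 20% PEG 8000 in 2.5 M NaCl to each, ice for 30 minutes and microfuge for 10. Have them point the hinges outwards, since the pellet is easily missed. They then purify with a silica kit suitable for M13 DNA, which avoids phenol, and freeze the eluate. Expect roughly 0.5 to 1 µg per tube.

In session two, they measure concentration and run a 1% agarose gel beside double-stranded phagemid, ideally stained with SYBR Gold. A restriction digest makes a good test, as EcoRI cuts the plasmid but largely spares the single strand. Warn them that a faint, slower helper band is normal.

Rehearse everything a few weeks ahead, and save that DNA for pairs who lose their pellets.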